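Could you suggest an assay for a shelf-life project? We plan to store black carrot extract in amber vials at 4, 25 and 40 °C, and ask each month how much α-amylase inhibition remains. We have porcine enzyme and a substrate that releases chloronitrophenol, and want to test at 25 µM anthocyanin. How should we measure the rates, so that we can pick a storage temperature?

The obvious choice is to follow the yellow product at 405 nm, but you would be measuring it with your sample still in the mixture. Whenever a signal stands in for an amount, you assume that the sample leaves the signal per molecule unchanged. A blank without product can't test that assumption, since it removes only what the sample contributes alone.

Your extract can make chloronitrophenol release look faster than it is, possibly because accompanying compounds strengthen the product's absorbance. You would expect only about 10–25% inhibition at your dose, and all of it could be hidden. Active extract would then look spent, and you might reject a good storage condition.

Black carrot preparations can mask their own inhibition despite enzyme-free blanks, and even after HPLC purification. Labs' results are mixed, so check your fresh extract by single-injection calorimetry before storage begins.

Equilibrate about 1 mM substrate in the cell at 37 °C, with or without 100 µM anthocyanin. Inject enzyme once, to about 5 nM, and record the power until it returns to baseline. Inhibition lowers the initial power and lengthens the reaction, while total heat should stay close to the control's. Then repeat at 25 µM, alongside an absorbance assay. If only the calorimeter detects inhibition at that dose, use it to rank your stored samples.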